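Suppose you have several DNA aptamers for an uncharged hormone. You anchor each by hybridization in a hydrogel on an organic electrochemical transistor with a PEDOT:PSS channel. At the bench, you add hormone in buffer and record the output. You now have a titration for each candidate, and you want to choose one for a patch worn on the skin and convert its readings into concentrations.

These signals come from DNA changing shape. Think of the tethered layer as a capacitor, C = εA/t, with permittivity ε, area A and thickness t. Its negative charge Q offsets the gate voltage by roughly Q/C. A neutral hormone adds no charge, and no strand has to leave. If binding compacts the layer, output falls. If binding extends it, output rises. If the aptamer already has its binding shape, it can bind silently.

Now, temperature changes the unbound shape. The same aptamer can therefore signal downward when cool, go quiet when warmer, and signal upward on skin, binding all the while. Your bench test may reject a good candidate or give you the wrong direction, and a fresh baseline repairs neither mistake.

So first, test every candidate at controlled temperatures, say 18, 21, 25, 30, 35 and 37 °C. Above all, include the temperature and medium of use.

Second, at each temperature, let the baseline settle and add ascending concentrations, waiting about 15 minutes each. Run triplicates and a nonbinding strand, and compare amplitudes within one device.

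Third, fit the signed output change to S = Smax·c/(K + c), where c is concentration. The plateau Smax may be negative, and the apparent dissociation constant K may exceed the solution value.

Fourth, keep reproducible, dose-dependent responders of either sign. Drop a candidate only if it is silent at every usable temperature.

Fifth, operate away from the silent window. Below saturation, calculate c = K·S/(Smax − S), with parameters measured under operating conditions.

Finally, check by nonfaradaic impedance spectroscopy that capacitance moves opposite to output. For silent candidates, run titration calorimetry at several temperatures. Binding with nearly constant enthalpy suggests little shape change.

The evidence for reversal is narrow, limited to cortisol aptamers on one platform in buffer, so find the direction and window for each sequence and medium yourself.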